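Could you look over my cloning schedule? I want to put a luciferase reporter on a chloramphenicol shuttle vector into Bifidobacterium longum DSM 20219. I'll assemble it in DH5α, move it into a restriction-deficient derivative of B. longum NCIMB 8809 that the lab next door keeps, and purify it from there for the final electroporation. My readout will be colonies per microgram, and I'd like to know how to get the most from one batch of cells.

Leave out the neighbor's strain. Although both are B. longum, DSM 20219 gives fewer transformants with plasmid from that derivative than with unmethylated E. coli plasmid, probably because the methylation is incompatible. You would be doing extra work to lose colonies.

The host worth using would be a restriction-deficient derivative of DSM 20219 itself, so prepare the plasmid there if you ever have one. For now, assemble and sequence the reporter in DH5α as planned, then prepare it from a dam⁻ dcm⁻ strain such as JM110. That is a reasonable starting source, though it has not been shown to beat ordinary E. coli.

Grow DSM 20219 anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill the cells, wash them twice in cold 10% glycerol and concentrate them 75-fold. Hold 100 µL on ice for 15 minutes with 0.5–1.5 µg of the JM110 plasmid, then pulse. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, and plate on 10 µg/mL chloramphenicol beside a no-DNA control.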